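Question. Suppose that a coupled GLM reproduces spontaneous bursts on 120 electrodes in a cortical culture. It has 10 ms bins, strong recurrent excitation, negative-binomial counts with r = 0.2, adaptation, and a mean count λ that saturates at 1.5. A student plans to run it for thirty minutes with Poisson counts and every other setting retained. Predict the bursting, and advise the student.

Model answer. Rates cannot diverge, the usual fear with recurrent excitation, because λ is capped.

The plan does, however, reduce fluctuations in a system that can hold itself at its maximum. Such a system barely responds to excess input, but a chance shortfall can switch it off. Making shortfalls rarer stabilises it.

The shortfalls here are runs of empty bins. At λ = 1, the switch cuts the chance of an empty bin from 70% to 37%, whereas between bursts the distributions are much alike. A student expecting fewer bursts of normal length has probably assigned the noise to the wrong end of the event.

Bursts should stay frequent and grow longer, by an amount that must be measured. Overdispersion seems mainly to terminate them, even with adaptation present. Very sparse bursting is expected if the model is refitted under Poisson, apparently because the new couplings cannot sustain high activity. For faithful output, the student should sample Poisson(gλ), with g drawn from Gamma(shape 0.2, scale 5) independently per electrode and bin, or else run both samplers and report the differences.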